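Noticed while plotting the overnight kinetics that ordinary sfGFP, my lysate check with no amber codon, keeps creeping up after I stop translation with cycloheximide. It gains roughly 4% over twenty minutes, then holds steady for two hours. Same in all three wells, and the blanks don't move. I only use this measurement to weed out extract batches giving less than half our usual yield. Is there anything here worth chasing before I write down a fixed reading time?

No, there's nothing worth chasing. Cycloheximide stops translation, but sfGFP that has already been made still has to finish forming its chromophore. A small rise over twenty minutes followed by a stable plateau is just what that looks like, and 4% is negligible against a cutoff of half your usual yield.

I'd write down "read 30 minutes after adding cycloheximide", which puts you comfortably on the plateau and makes a slightly late reading harmless. Keep the expression time, temperature, volume and gain fixed, and include an aliquot of a known good extract on each plate so that a change in the reader or DNA prep doesn't fail a good batch.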